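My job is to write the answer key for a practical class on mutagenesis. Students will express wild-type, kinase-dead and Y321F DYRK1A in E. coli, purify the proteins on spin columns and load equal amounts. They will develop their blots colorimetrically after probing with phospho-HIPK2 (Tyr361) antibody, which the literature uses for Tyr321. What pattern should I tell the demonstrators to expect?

The two mutants look like equivalent negatives, but one removes every self-phosphorylation and the other removes a single acceptor. Silence after the sweeping change doesn't predict silence after the narrow one, because a detector may be responding to other sites.

If I put "wild type only", students with a Y321F band would be marked down for mixing up tubes. Logic only makes that band possible, but this antibody is known to detect bacterial Y321F, probably through other autophosphorylated tyrosines, whatever homology and precedent suggest.

The key will predict bands for wild type and Y321F, of unspecified relative strength, and none for kinase-dead. Full marks will go to "tyrosine autophosphorylation, with the residue unidentified". I'll also tell demonstrators to reject subtracting Y321F from wild type to estimate Tyr321 occupancy, since the mutation can change kinase activity too.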